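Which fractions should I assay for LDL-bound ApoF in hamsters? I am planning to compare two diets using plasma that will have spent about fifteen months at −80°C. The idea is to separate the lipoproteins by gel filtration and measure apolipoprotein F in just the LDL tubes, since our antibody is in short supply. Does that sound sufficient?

Check for a storage effect first. In human plasma at −80°C, one laboratory's experience is that LDL fractions lose roughly a fifth of their ApoF by six months, and eventually most. A 96 kDa peak appears, probably released from LDL. Hamsters may differ, so run an old sample beside fresh plasma, with matching anticoagulant and normal triglycerides, assaying past albumin. Prefer plasma frozen no longer than two months for the diet comparison. Failing that, if only the old sample shows the extra peak, add it to the LDL peak and call the total an estimate.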